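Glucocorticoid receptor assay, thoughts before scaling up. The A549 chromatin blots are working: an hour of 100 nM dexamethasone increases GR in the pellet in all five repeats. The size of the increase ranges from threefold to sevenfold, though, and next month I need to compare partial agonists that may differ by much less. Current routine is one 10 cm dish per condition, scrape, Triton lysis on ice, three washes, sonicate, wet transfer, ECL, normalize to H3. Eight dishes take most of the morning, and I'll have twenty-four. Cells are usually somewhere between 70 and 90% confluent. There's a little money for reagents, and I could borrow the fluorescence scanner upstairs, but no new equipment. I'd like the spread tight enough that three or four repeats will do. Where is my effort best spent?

My best investment is the readout. Fold change divides by a faint vehicle band, so small background errors could explain much of that spread, and H3 by ECL saturates easily. I'll borrow the scanner, buy fluorescent secondaries and low-fluorescence membrane, and find the linear range for both proteins with a dilution series. Each partial agonist gets expressed as a percentage of the vehicle-subtracted dexamethasone response on the same gel.

First, I'll rerun any leftovers from the five repeats together, in duplicate. If the spread collapses, it was the blotting. If it persists, it's the cells or the fractionation.

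Handling comes next, because twenty-four dishes will magnify timing differences. I'll pilot six-well plates, staggering treatments in batches with their own vehicle and dexamethasone controls, and fix the lysis time, buffer volume and wash duration. Keeping each ligand in its lysis and wash buffers should limit loss of weakly retained GR. I'll also seed counted cells for 80% confluence and switch to one lot of charcoal-stripped serum 24 hours beforehand.

Before scaling up, three independent runs of vehicle, dexamethasone and one partial agonist at saturating doses will give me a standard deviation. Four repeats resolve differences of roughly 2.5 standard deviations, so a 20-point gap needs about eight points or less. If I can't get there, I'll try pre-extraction immunofluorescence in multiwell plates.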